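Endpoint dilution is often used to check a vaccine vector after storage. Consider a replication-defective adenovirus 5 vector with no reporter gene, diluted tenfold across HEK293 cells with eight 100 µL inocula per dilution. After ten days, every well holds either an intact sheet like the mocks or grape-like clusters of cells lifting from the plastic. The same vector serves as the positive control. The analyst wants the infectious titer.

Visual scoring undercounts when infected wells look nearly normal. This can happen with LaSota Newcastle disease vaccine vectors on HEK293, which is why they are better titrated on Vero cells in serum-free VP-SFM. Here the actual product causes unmistakable damage, and HEK293 supplies the E1 functions that this adenovirus needs. The plate should therefore be scored as usual.

Let x be the log10 reciprocal of the last fully positive dilution, and let S sum the positive fractions from that dilution onward, inclusive. For these steps and volumes, log10(TCID50/mL) = x + (S − 0.5) + 1.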